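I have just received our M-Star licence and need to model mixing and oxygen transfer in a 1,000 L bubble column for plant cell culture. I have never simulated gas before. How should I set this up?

I'd use M-Star's large eddy simulation for the liquid, with discrete bubbles and a dissolved oxygen scalar. Start from the closest gassed example in the documentation, and make sure two-way coupling is on, because the bubbles drive all the mixing.

Begin with air and water, about 100 lattice points across the diameter, and a free surface with some headspace. Inject 4 mm bubbles at the real sparger location, assuming drilled holes, or 1 to 2 mm for a sinter. If the air rate isn't fixed, try 0.05, 0.1 and 0.2 vvm. At 0.1 vvm, expect roughly 1 to 2% holdup and half a million 4 mm bubbles, which you can track individually. If finer bubbles push that into tens of millions, group them into the smallest parcels you can afford. In that case, set the third-law coupling exponent to 1 and check that the surface stays stable, since the usual default of 0.5 passes only part of each parcel's force to the liquid and weakens circulation.

Run until holdup levels off, usually within a minute or so of process time, then add a tracer and measure the time to 95% uniformity. Keep bubble size fixed until this works, then add breakup and coalescence.

For oxygen, couple the bubbles to the scalar, using a kL of about 0.0003 m/s as a first estimate. Air saturation is about 8.3 mg/L at 25 °C and rises roughly 10% per metre of depth. Check the Henry's constant convention by confirming that the liquid approaches this range without cells. Then add your measured uptake, typically 1 to 10 mmol/L/h, with Monod kinetics so oxygen cannot go negative.

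Next, switch to broth properties at harvest density. Dense plant suspensions are often shear thinning and transfer oxygen much less well than water, so measure the rheology if you can. If your aggregates settle quickly, add them as particles to see where they collect.

Before trusting the results, repeat one case on a finer lattice and compare holdup and gassing-out kLa with the vessel, or with published correlations if it isn't built. Photograph bubbles in spent medium beside a ruler too, since their size is usually the biggest uncertainty in kLa.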